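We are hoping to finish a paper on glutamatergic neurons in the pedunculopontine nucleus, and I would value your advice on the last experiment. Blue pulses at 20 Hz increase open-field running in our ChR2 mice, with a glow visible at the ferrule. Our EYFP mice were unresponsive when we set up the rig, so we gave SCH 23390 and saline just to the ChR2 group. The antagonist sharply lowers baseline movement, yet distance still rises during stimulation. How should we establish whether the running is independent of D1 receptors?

Your EYFP mice have never seen that glow while on SCH 23390. A drug that suppresses activity can change the reaction to light itself, so the remaining rise might occur without any opsin. Evidence for this is thin and involves another antagonist, which makes measuring it on your rig essential.

1. Give both groups saline and antagonist in counterbalanced order with washout. Match power, previous laser exposure and the off, on, off timing. Shield the ferrule, without assuming that this solves the problem.

2. Express each session as stimulation minus baseline distance per minute, since percentages exaggerate rises from low baselines.

3. Compare drug with saline in the EYFP mice first. Pooling those sessions could conceal a response.

4. For each treatment, estimate S = mean ChR2 change − mean EYFP change, with a confidence interval. S(drug) − S(saline) tests attenuation, so size your groups for that contrast using pilot variability.

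Report a surviving effect only if drugged ChR2 mice reliably exceed drugged EYFP mice in their rise. If both rise and the interval is wide, D1 dependence is still an open question.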